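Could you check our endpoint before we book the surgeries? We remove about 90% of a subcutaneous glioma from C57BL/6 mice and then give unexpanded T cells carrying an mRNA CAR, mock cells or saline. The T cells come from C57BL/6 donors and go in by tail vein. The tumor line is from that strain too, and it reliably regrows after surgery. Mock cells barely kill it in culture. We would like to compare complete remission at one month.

Go ahead with one-month remission. That endpoint can saturate when unexpanded human T cells are injected directly onto a tiny xenograft remnant, where alloreactivity or very high local cell ratios may clear tumors without a CAR. Your cells are syngeneic and delivered systemically, so there is no reason to assume that background rate. Define remission beforehand, randomize after surgery, and score the mice blind. Size the arms from your own expected control rate and the smallest worthwhile benefit, then compare CAR with mock using Fisher's exact test.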